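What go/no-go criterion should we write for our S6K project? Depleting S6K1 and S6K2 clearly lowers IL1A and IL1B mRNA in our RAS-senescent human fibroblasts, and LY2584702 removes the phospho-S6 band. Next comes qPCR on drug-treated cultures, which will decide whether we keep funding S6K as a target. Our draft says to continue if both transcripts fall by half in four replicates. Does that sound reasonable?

That rule would probably end the project even if S6K matters. Phospho-S6 does not track cytokine control in this model. Depleting either kinase lowers cytokines with little change in the band, while LY2584702 suppresses the band and only nudges IL1A and IL1B down. Build the criterion around a much smaller effect.

1. Use numbers for this drug on these transcripts if you can get them. Otherwise, assume a 20% reduction as a planning guess, and accept that you may detect nothing.

2. Express the reduction r in cycles as δ = −log2(1 − r), which gives 0.32.

3. Divide several independent inductions between vehicle and drug. Calculate s, the standard deviation of the paired ΔCt differences.

4. Run about 9.5(s/δ)² + 3 pairs for 80% power at two-sided α = 0.025 per gene. If s were 0.4, you would need 18. Without pairing, use 19(σ/δ)² + 2 per group, where σ is the within-group standard deviation. If you cannot afford that, ask whether the confidence interval excludes a large reduction.

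5. Run double knockdown and 25 nM Torin1 as positive controls beside 2 µM LY2584702, replacing the drugs every two days.

6. Confirm that LY2584702 lowers phospho-S6 Ser240/244 while phospho-4EBP1 and growth arrest are maintained.

Then make separate decisions about the compound and the target. If the controls fail, repeat the assay. If they work and the drug does little, believe that result for the compound, but do not conclude that S6K is dispensable. The drug leaves the protein in place and might leave some activity toward other substrates, and the explanation is unsettled.

The evidence for a weak response covers only one compound in one fibroblast model, so give another inhibitor or a degrader its own pilot before ruling it out.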